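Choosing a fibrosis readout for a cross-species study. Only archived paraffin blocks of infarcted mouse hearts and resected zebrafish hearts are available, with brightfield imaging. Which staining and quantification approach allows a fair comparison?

I would use picrosirius red, measure collagen area fraction, and compare each species' change from its own controls. The dye works well on old paraffin blocks in brightfield and avoids species differences in antibody binding. α-SMA would be an unfair readout, because it marks activated fibroblasts in adult mouse infarcts but largely misses them in resected zebrafish hearts, at least in the first week.

1. Check fixation records and time points first. Match by repair phase as well as by day, ideally including an early wound at about seven days and a late outcome at about 28 days in mice and 30 to 60 in fish.
2. Cut everything at 5 µm and take five or more evenly spaced levels through each ventricle, since choosing the largest scar biases the result.
3. Stain both species together for an hour in 0.1% Sirius red in saturated picric acid, rinse twice in 0.5% acetic acid and dehydrate quickly. Omit haematoxylin to simplify segmentation.
4. Scan at 20x with fixed illumination and white balance. Use colour deconvolution or one QuPath pixel classifier, checked against blinded manual annotation in both species.
5. Measure collagen as a percentage of ventricular tissue, then separately in wound, border and remote regions scaled to heart size. Exclude valves, bulbus, large vessels and empty space, which would otherwise dilute values in the spongy fish ventricle.
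6. Treat each animal as one replicate and report percentage-point differences from controls, as fold changes are unstable when baseline collagen is tiny. If you lack uninjured hearts, use remote myocardium, recognising that it can also become fibrotic in mice.

Add acid fuchsin orange G on adjacent sections if you can. It separates red fibrin from blue collagen and is the better main stain for early fish wounds, which are largely clot. Treating dewaxed sections with Bouin's solution improves the colours in formalin-fixed material.

Species and injury type remain confounded, because infarction leaves dead tissue while resection removes it. Frame your conclusion around whether collagen persists or resolves in each model.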